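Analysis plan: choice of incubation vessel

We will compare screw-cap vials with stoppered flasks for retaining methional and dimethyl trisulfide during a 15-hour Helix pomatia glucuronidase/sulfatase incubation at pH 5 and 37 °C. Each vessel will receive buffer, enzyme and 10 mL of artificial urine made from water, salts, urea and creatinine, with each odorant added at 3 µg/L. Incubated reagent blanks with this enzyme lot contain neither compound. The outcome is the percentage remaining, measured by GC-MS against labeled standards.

Standard amounts will be based on the concentration added. With real urine, this would be inadequate, because the treatment can release or form enough of either odorant to raise it at least tenfold, regardless of the absence of a conjugation site. Our matrix has a defined composition with none of urine's unidentified precursors, and the enzyme contributes no background. No allowance for release is needed.

Each vessel will therefore receive 3 ng/mL × 10 mL = 30 ng of each labeled standard. Addition will follow incubation, so that the standards correct for extraction losses while leaving losses from the vessel visible. The same mixture will be used for portions extracted at time zero.

A single calibration from 1:5 to 5:1 will cover 0.6 to 15 µg/L. Any condition retaining less than one fifth of the starting amount will be repeated with a smaller spike.

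Retention will be calculated as 100 × final concentration ÷ time-zero concentration. For each odorant, we will report the mean across replicate vessels and the difference between vessel types with its 95% confidence interval.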